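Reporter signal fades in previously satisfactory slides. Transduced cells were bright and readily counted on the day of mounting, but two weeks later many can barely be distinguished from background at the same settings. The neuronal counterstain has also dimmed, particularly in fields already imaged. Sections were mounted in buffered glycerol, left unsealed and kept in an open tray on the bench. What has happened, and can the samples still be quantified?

The likeliest cause is photobleaching, compounded by deterioration of the unsealed mount. Greater loss in previously imaged fields points to bleaching during acquisition, while room light, oxygen and warmth explain the general fading. Plain glycerol offers little protection, and unsealed mounts can take up water or shift in pH.

These slides are no longer reliable for intensity measurements or positive cell counts, because weak cells disappear first. Use the original images where possible. Otherwise:

- Image a stable fluorescent reference to exclude a drop in microscope performance.
- Soak one coverslip off in PBS and remount in fresh antifade medium. Recovery implicates the mountant, since bleached fluorophores will not recover.
- If it stays dim, immunostain for the reporter with a spectrally distinct secondary and repeat the counterstain. Bleached protein usually remains detectable by antibody, so counts can often be rescued. Treat all groups alike and validate against fields imaged on day one.
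- If that fails, stain spare sections.

Next time, use an antifade such as ProLong Diamond or Vectashield, seal non-setting mounts, and store slides flat in the dark at 4°C. Image at a consistent interval, ideally within a week, using the lowest practical excitation.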